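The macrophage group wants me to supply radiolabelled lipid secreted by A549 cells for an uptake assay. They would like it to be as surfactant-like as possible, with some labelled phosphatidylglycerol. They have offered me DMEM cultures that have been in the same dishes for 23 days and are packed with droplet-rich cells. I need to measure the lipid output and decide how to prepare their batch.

Those dishes look productive, but the droplets may largely be sterol esters. At this age, A549 cells make hardly any phosphatidylglycerol, respire weakly and die in substantial numbers. I could end up feeding the macrophages membrane debris. Neither stopped growth nor renewed surfactant protein A expression would reassure me, since both go along with that deterioration.

I will start over with 200,000 cells per 90 mm dish. One set will be collected on day 7, around the high point of secretion per unit protein, and another on day 4, which favours phosphatidylglycerol synthesis. Both will spend the preceding two days in serum-free medium with carbon-14 acetate at 0.5 µCi/mL.

To compare them, I will scale the extracted counts to the whole medium volume and divide by cell protein. I will also run the secreted lipids on thin-layer plates and test nonradioactive duplicates with annexin V and propidium iodide.

The early optimum is approximate and refers to output per biomass, so I must check yield per dish separately. If I need more material, I will plate more young dishes.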